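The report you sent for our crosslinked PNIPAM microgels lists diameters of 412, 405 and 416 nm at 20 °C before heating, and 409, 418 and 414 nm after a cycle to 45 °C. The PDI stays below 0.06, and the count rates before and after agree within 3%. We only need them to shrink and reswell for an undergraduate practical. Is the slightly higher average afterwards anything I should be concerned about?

No, there is nothing to be concerned about. The averages are 411 nm before heating and about 414 nm afterwards, a difference of less than 1% and well within the roughly 10 nm spread of your repeat readings. The low PDI and steady count rate also indicate that the particles have reswollen without appreciable aggregation or settling, so use the batch as it is.

For the practical, allow five to ten minutes at each temperature before measuring, and dilute with deionised water, since salt can make the collapsed particles clump. Have the students take three readings each at 20 °C, at 45 °C and again at 20 °C, so that they see the shrinkage and can judge the recovery against their own scatter.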